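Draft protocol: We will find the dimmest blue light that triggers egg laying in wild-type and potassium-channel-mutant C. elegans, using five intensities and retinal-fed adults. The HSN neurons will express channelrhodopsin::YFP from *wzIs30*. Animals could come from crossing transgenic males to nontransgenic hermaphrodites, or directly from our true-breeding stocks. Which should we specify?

Comments: Both groups share a convenience modification, but its effects cancel only if it doesn't interact with the mutation. In Vibrio fischeri, deleting a polysaccharide gene for easier handling can inexplicably make a regulator look like a repressor, although both compared strains carry the deletion.

Here, poorly formed neurons could pass for a raised light threshold. Homozygous *wzIs30* disrupts HSN development in some animals, and your mutant might suffer more. Specify the cross.

1. For each genotype, mate transgene-homozygous males to otherwise identical hermaphrodites without it.
2. Pick YFP-positive late L4 daughters, which are heterozygous, and feed retinal for 24 hours.
3. Check HSN morphology in both genotypes before interpreting thresholds.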